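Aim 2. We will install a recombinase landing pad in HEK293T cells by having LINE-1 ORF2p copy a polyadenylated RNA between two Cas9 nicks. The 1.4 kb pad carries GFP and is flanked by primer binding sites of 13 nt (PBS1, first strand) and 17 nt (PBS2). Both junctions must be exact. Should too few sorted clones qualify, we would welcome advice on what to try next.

Review. This aim trusts a short stretch of base pairing to tell an enzyme where to begin. An enzyme that prefers another part of its template, and accepts poorly paired primers, can begin there instead. Selection for function then retains any faulty product that still works.

ORF2p favours poly(A) and extends mismatched primers, which is probably why the first genomic flap sometimes primes on the tail and brings in extra sequence. Those cells still glow, so a stricter sort would not rescue the aim.

The fallback should be a longer binding site, and I would adopt it from the outset. With the proposed design, expect only about half of PBS1 reads to be clean, even while PBS2 exceeds 95%. Sites near 30 nt can bring PBS1 to roughly 80% at similar efficiency, whereas 50 nt costs insertions. These figures rest on little evidence, so sequence each junction separately. If errors persist that don't match the RNA between PBS1 and the tail, try different guides.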